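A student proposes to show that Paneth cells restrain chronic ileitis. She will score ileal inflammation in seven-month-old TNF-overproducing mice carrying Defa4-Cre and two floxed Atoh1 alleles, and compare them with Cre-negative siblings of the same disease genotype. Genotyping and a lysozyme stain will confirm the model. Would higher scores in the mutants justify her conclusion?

The mice will be seven months old, an age at which this cross should be expected to lack all small intestinal secretory lineages, although colonic specification remains intact. The check she needs follows from how the scores arise.

1. The sibling comparison measures everything that follows from deleting Atoh1, up to the day of collection.
2. Goblet, enteroendocrine and tuft cells also require Atoh1, and their loss joins Paneth cell loss as these mice age.
3. The score difference therefore combines the effect of losing Paneth cells, the effect of losing other lineages, and any interaction.
4. It can be assigned to Paneth cells alone only if the other lineages remain. Neither genotyping nor lysozyme shows that.

She must therefore add Alcian blue/PAS and enteroendocrine and tuft markers, on small intestine and colon from both groups at seven months. Goblet cell loss only in mutant small intestine establishes broadening. If all three lineages are normal, she should make the Paneth claim. If they are depleted, she should attribute the higher scores to small intestinal secretory cell loss.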